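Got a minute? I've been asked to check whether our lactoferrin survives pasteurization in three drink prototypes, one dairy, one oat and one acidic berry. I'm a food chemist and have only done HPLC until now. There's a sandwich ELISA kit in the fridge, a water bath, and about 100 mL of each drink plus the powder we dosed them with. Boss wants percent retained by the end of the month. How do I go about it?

Measure each drink before and after heating, and report heated divided by unheated, times 100. The ELISA suits this, but first check that it recognizes bovine lactoferrin (assuming that's your powder), as many kits are for human. Ask the supplier whether it detects denatured protein too. If your drinks are already pasteurized, you'll need unheated base to dose with the powder.

Use the first plate to find working dilutions. Kits usually read in ng/mL, so a drink at 100 mg/L needs roughly 1,000 to 10,000-fold dilution, made stepwise in kit diluent. Run duplicate standards, a powder solution, and three dilutions of each drink, with and without a powder spike. Fit a four-parameter curve and look for 80 to 120% recovery and agreement between dilutions. Include undosed bases if possible, since milk contains its own lactoferrin. Wash thoroughly, as poor washing is the usual beginner's problem.

Then heat three separate 1 mL portions per drink in thin-walled, capped tubes, keeping three unheated. Match your real process, for example 63 °C for 30 minutes or 72 °C for 15 seconds. Start timing when a probe in a dummy tube reaches temperature, then plunge into ice. A bath's slow warm-up overstates the damage from a short process and can't mimic UHT, so use plant samples for those if you can.

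Dilute and clarify all tubes identically, and run heated and unheated samples on the same plate. Check that the diluted berry drink is near neutral. If recovery is poor, which is likeliest with berry polyphenols or oat solids, dilute further or try extracting with about 0.5 M salt. Expect the drinks to differ, since lactoferrin generally tolerates heat better near pH 4 than at neutral pH.

Report the mean and standard deviation as immunoreactive lactoferrin retained, which doesn't prove biological activity. If the kit can't distinguish a boiled, neutral powder solution from an unheated one, switch to heparin affinity cleanup and reversed-phase HPLC, which favors native protein and uses skills you already have.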